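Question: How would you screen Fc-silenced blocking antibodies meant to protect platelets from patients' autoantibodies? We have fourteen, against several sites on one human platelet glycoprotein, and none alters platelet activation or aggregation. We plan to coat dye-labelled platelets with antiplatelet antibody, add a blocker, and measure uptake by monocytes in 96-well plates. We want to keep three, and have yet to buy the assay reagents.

Best answer: People will warn that the blockers could disturb platelet function themselves, but you have already excluded that.

The open choice I would spend time on is what they will be blocking. An inhibitor that works by competition has no single potency, because its effect depends on where its opponent binds and how tightly. Screening against a laboratory opponent selects whatever beats that opponent.

For you, this is the coating antibody. A catalogue mouse monoclonal would favour blockers overlapping its one site, and an animal antiserum might emphasize sites that patients seldom target. Either could push a clinically useful blocker out of your top three.

Dengue treatment offers a warning. There, Fc-silenced antibodies are being tested against disease worsened by existing antibodies, and candidates that fail in mice given mouse immune serum can protect mice given human serum. Differences in competition are the probable explanation, although the data are few. Across epitopes, suppressing the same serum's effect in culture also tracks protection better than avidity or neutralization does. For platelets, treat this as grounds for a comparison.

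Coat with IgG from patients whose autoantibodies recognize your glycoprotein, using at least two donors separately and preferably more. Titrate each to give clear uptake, then run a dilution series of every blocker, with a nonbinding Fc-silenced antibody and healthy-donor IgG as controls. Divide uptake with blocker by uptake with that patient's IgG alone. Including a mouse reagent on the same plates should reveal whether the source changes the order. Carry the same patient samples into any animal work, and make your eliminations on the human material.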